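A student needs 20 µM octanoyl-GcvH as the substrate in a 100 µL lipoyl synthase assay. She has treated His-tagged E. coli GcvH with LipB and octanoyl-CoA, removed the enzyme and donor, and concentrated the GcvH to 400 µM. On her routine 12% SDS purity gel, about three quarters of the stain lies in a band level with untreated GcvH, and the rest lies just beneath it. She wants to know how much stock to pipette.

Question 1. Which band contains the substrate she needs?

Answer. The faint lower band does. Octanoylation makes this protein travel noticeably farther through a 12% SDS gel. It is tempting to suppose that forms only 126 Da apart must share the main band, with an impurity below. However, GcvH is small and acidic and binds SDS poorly, so its migration does not track its mass.

Question 2. What volume should she add?

Answer. The modified fraction is lower / (upper + lower), or about 0.25. Her stock therefore holds roughly 100 µM substrate, and she needs about 20 µL. Treating all the protein as modified would lead her to add 5 µL, a quarter of the requirement. The larger volume also brings in much apo protein, so repeating the LipB treatment may be preferable.

Question 3. What should she verify before relying on that figure?

Answer. The shift is established only as a qualitative readout. She should calibrate staining with known mixtures, confirm the product's intact mass, and measure the fraction by C18 HPLC if kinetic constants will depend on it.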